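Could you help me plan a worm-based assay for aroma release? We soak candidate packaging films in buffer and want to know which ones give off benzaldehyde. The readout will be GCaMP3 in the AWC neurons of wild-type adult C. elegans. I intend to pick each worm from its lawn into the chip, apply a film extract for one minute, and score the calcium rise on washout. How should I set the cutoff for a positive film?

Take the worms off food before setting any cutoff. Adults straight from a lawn are likely to give a flat average after a one-minute pulse even when benzaldehyde is present, so your assay could call every film negative.

Begin with a benzaldehyde standard. Test separate worms after 0, 15, 30, 60 and 120 minutes on food-free plates, and adopt the shortest wait that gives reliable responses. Laboratories report mixed results on this feeding effect, so the zero-minute group also checks whether it holds for you. Match the total time off food across films, including time in the chip.

Then image at least ten worms per extract and calculate ΔF/F₀ = (F − F₀)/F₀, where F₀ is the mean fluorescence in a fixed baseline window. Base your cutoff on buffer-only switches in equally starved animals, because noise and spontaneous activity also produce positive peaks.

Run the standard on starved worms in every session. If they respond, you know that a flat extract trace was recorded with a working indicator and delivery system.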